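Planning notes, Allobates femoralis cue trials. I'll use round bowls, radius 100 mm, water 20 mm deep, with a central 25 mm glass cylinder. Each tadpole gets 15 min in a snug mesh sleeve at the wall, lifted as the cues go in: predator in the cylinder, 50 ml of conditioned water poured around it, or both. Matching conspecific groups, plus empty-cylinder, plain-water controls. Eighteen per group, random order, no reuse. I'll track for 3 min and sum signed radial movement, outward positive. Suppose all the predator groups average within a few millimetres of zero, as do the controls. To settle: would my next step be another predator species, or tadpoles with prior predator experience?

The obvious reading is that these tadpoles ignore this predator, which would make either follow-up reasonable. But could the score have shown avoidance at all? Summed signed radial steps reduce to final radius minus starting radius, and every tadpole starts against the wall, already as far out as it can get. One that freezes scores zero, as does one that races around the edge or swims inward and flees back. Avoidance could still show if controls drifted inward while predator groups stayed out, but my controls are at zero too.

The result therefore can't distinguish fear from indifference, and another species or experienced tadpoles would hit the same ceiling. I can first reanalyse the tracks for path length, time immobile and time near the cylinder. For direction, I need room to retreat, ideally a central release in a long tank with the cue at a randomly chosen end, so that wall-following favours neither direction.

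Neither follow-up comes next. I'll change the release geometry and test the same predator with fresh tadpoles of the same background.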